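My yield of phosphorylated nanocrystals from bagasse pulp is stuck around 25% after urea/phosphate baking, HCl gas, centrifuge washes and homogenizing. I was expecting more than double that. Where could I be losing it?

My best bet is that you're pouring it away with the washes. As the acid and salt disappear, charged crystals stop pelleting, and the supernatant can still look almost clear. Shine a laser pointer through each wash and add salt to a sample, since a bright track and flocs indicate product. If so, wash in about 0.5 M NaCl and finish by dialysis.

Next, check anything you spin or filter out after homogenizing. A large residue means poor dispersion or incomplete hydrolysis. Bring it to pH 9 to fully charge the phosphates, remove excess salt and homogenize again. If fibres persist, lengthen the HCl exposure on a thinner, looser bed.

The third possibility is the pulp itself. Bagasse pulp often contains 20 to 25% hemicellulose, much of which dissolves after hydrolysis, so cotton yields won't carry over. Extracting with 4% NaOH at 80 °C for two hours removes much of it, though this only moves the loss earlier, so calculate yield on cellulose content.

To tell these apart, run 2 g, keep every fraction, and dry aliquots of the dialysed washes, coarse residue and product. Whatever is missing has mostly dissolved. Run cotton filter paper alongside. If only the cotton yields well, blame the pulp, and if both lose heavily to solubles, bake cooler and shorten the acid exposure. If you gas the solid unwashed, still bake until its mass levels off (two to three days at 105 °C), since undercured material blackens in HCl.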